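An imaging scientist would ordinarily trust a pure colour on a brain fibre map to mark a clean place for measuring water movement along vessels. But colour shows only the dominant fibres. Others, crossing unseen, add to the measured signal and inflate the result. Any index with two sources will flatter the cases that have more of the unwanted one.

**Worked case**

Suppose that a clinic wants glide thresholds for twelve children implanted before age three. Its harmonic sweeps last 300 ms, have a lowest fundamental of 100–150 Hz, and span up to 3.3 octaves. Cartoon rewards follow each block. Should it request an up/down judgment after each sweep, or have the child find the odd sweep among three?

The sounds differ in position on a scale as well as in movement along it, so a judgment of movement may have two sources. Pitch height adds to "up" responses much as crossing fibres add to the imaging signal. This is a known habit of listeners, and it survives roving. Wide falls, which start highest, can be reported as rises, making a child seem insensitive to large changes.

The imager must avoid contaminated regions, but the clinic can hold the contaminant constant. It should choose odd-one-out, with a reference followed by a copy and a reversal in random order, all sharing one range. Rates should double from 0.17 to 11 octaves/s, because implanted children typically need around 2.5. The fits should tolerate frequent lapses, with threshold taken at d′ = 0.77 and curves that never cross reported as unmeasurable.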